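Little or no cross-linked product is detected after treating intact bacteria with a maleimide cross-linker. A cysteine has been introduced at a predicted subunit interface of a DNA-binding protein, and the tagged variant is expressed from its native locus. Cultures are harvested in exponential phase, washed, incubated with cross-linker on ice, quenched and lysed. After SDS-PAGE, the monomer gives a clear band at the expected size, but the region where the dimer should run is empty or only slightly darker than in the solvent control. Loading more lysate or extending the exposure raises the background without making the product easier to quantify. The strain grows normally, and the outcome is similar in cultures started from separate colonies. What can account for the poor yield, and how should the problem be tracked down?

The likeliest explanations are inactive cross-linker or poorly placed cysteines. To separate them, treat a known cross-linking strain alongside yours, using fresh reagent. If both fail, start with the chemistry, and if only yours fails, go to the second cause.

1. The maleimide is hydrolysed or quenched. Make a fresh stock in dry DMSO, wash away medium thoroughly, and use thiol-free PBS at pH 7 to 7.5. For BMOE, try 0.5 to 1 mM for ten minutes, with fewer cells if needed, because cellular thiols consume it.

2. The cysteines are too far apart or buried. BMOE spans about 8 Å, so a single substitution must lie near its own copy in the partner subunit. Check the model, then try neighbouring positions, a pair across the interface, or the longer BMH. Normal growth does not establish suitable geometry.

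3. The interface is rarely closed, even on DNA. The N-terminal gate of B. subtilis ParB, for example, barely cross-links in cells, probably because CTP hydrolysis reopens it. If yours depends on nucleotide or DNA, try a mutant that stabilises closure, and chill and wash cells quickly. Such mutants may also close off DNA, so measure chromosome binding separately by ChIP.

4. The product is being missed. Cross-linked dimers can migrate anomalously or transfer poorly, so inspect the whole lane on a gradient gel, preferably by in-gel fluorescence. Monomer loss relative to the solvent control is the clue.

If it remains unclear, test purified protein with its ligands. Success there points to reagent access or a rarely closed interface in cells.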